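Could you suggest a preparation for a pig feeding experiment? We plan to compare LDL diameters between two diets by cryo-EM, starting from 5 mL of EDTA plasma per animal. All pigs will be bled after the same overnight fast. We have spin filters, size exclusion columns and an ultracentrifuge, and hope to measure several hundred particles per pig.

A recent meal could confound the comparison, but your uniform fast deals with that.

My concern is that the things you want to measure are small and share their liquid with far more numerous molecules. Whenever an image collapses a whole layer into one plane, those neighbours pile up over the target, and the smallest outlines are lost first. Pig plasma is rich in albumin, so I suspect you would measure mainly the larger particles, overestimate diameters and perhaps miss a shift towards small LDL.

In human plasma, the protein held by a 100 kDa filter obscures LDL even after washing, leaving VLDL and the odd small vesicle recognisable but LDL merely putative. A 35 nm column removes that protein at the cost of depleting LDL.

I would therefore pilot density ultracentrifugation and size the isolated LDL in buffer. If you hope to use filters for speed, first image equal amounts of purified pig LDL in buffer and spiked into the retentate. Masking should show up as fewer of the added particles being recognisable in the retentate.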